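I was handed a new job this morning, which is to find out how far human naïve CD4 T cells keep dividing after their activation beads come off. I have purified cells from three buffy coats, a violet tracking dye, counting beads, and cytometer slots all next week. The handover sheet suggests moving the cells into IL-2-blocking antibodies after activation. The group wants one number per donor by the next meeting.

The number I owe them is a plateau, so I need plenty of live cells on the final days. Blocking makes sense, because secreted IL-2 varies with donor and density. But if I stop there, the deprived cells will die and I will be reading that plateau from a few stragglers.

So I will put IL-2 back in with the blockers. It feels wrong to add around three times what the antibodies can neutralize, yet with CD25 also blocked, that amount sustains the cells without lengthening their burst. Weak signaling through the beta and gamma chains might explain it, though that is unproven. I cannot assume it works without the CD25 antibody.

I will start labeled cells with anti-CD3/CD28 beads at 1:1 and 100 U/mL IL-2. At 42 hours I will remove the beads, wash twice, and take my baseline count. My main wells get complete medium containing MQ1-17H12 anti-IL-2 at 5 µg/mL, basiliximab at 1 µg/mL, and recombinant human IL-2 at 31.6 U/mL. A second set gets just the antibodies, and a third gets just medium to expose endogenous IL-2 effects.

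On each of the next four days, I need absolute live counts by generation. For N_i cells in generation i, C_i = N_i/2^i undoes the doubling. I can then follow survival as ΣC_i against baseline, and mean division as Σ(i × C_i)/ΣC_i. The highest mean in my main wells is what I will report.

The recipe rests on one lab's experience, so I want my own pilot. I am looking for larger late cohorts than with antibodies alone, matching means wherever both are countable, and a similar fall in Myc. Extra division would tell me to cut the dose.

If anyone asks whose cells survive best, my main wells cannot settle it. For a gap seen only in plain medium, I would first check supernatant IL-2 and surface CD25.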